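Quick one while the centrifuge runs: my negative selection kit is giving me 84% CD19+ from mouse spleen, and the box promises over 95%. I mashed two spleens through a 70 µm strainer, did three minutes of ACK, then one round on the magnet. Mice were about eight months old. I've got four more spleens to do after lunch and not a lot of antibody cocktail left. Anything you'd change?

I'd count the cells before adding cocktail and do a second round on the magnet. Most likely you had too many cells for the reagent: two spleens can give 200 million or more, and older mice may carry more non-B cells.

1. Rescue this morning's prep first. Put it back on the magnet for 3 to 5 minutes, or over a fresh column if your kit uses them. This costs no cocktail, and if purity jumps, bead carryover was the problem.

2. Recheck the 84% on live CD45+ singlets, since debris and leftover red cells drag the number down. If you can, stain for CD3, CD11b, Ter119 and CD138. Plenty of T cells suggests too little reagent, while mostly myeloid or plasma cells suggests the mice.

3. Check whether your kit wants ACK. Several column-free kits recommend unlysed spleen and remove red cells themselves. If you do lyse, quench, wash well and refilter, because clumps label poorly.

4. Process only as many cells as your cocktail covers at full strength. Many column-free kits use 100 million nucleated cells per mL in PBS with 2% serum and 1 mM EDTA, but follow your insert. Expect roughly 25 to 40 million B cells per 100 million input, so you may not need all four spleens.

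5. Resuspend the beads thoroughly, give the full incubation times, and pour off in one motion without shaking out the last drop. Then repeat the magnet step, accepting a small loss in yield.

Keep any unusually large spleen separate, since one abnormal mouse can spoil the pool. If you need more cells than the cocktail covers, borrow CD43 depletion beads, or use biotinylated anti-CD43 and anti-Ter119 with streptavidin beads. Both leave conventional resting B cells untouched. CD19 positive selection also gives high purity if bound antibody won't bother your assay.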